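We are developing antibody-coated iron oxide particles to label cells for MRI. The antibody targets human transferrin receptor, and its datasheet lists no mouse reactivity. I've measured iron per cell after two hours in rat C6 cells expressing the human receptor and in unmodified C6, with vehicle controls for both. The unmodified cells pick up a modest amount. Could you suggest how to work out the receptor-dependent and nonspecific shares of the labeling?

Block the receptor with excess free targeting antibody in both lines, and compare each line with itself. Unmodified C6 cells have rat transferrin receptor, and a lack of mouse reactivity does not exclude binding to it. Cetuximab, for instance, misses mouse EGFR but probably recognizes hamster EGFR. If your antibody behaves similarly, subtracting unmodified cells would count real targeting as background.

1. Set up replicate wells of each line with vehicle, particles, and particles plus free antibody against the same epitope.
2. Add the free antibody an hour before the particles and keep it present for the full two hours. Raise its concentration until inhibition levels off.
3. Measure iron per cell and subtract each line's own vehicle value. Call the result U without competitor and B with it.
4. Calculate receptor-dependent labeling as U − B and its share as (U − B)/U. For engineered C6, the background is its own B.
5. Inspect U − B in unmodified C6. A consistently positive value suggests uptake through the rat receptor. Engineered minus unmodified signal estimates only the benefit of adding the human one.
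6. Confirm that an isotype antibody leaves labeling unchanged and that particles coated with an irrelevant antibody give values close to B.
7. Stain unmodified cells with your targeting antibody. Staining and competition together support the rat receptor's involvement, while confirmation requires knockdown or knockout.

A small rat contribution will hardly alter the corrected engineered value, but it could considerably distort the nonspecific share you want. Until you have checked, describe the unmodified cells' labeling as independent of the human receptor.

The hamster evidence is narrow and lacks genetic confirmation, so it cannot predict your antibody's behavior in rat cells. If competition leaves unmodified C6 unchanged and nonspecific uptake is similar in both lines, you can keep using it as background.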